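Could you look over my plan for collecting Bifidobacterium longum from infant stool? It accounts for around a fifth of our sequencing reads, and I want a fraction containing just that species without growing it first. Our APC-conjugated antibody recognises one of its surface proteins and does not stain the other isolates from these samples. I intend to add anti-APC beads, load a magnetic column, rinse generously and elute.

Bacteria in communities can stick together, so even a perfectly specific antibody can pull down other species that generous rinsing leaves attached. Once your beads are bound, wash the cells, remove all serum-containing liquid, and resuspend in about 500 µL of 0.25% trypsin-EDTA. Allow 15 minutes at 37 °C, then load. This can shed the passengers without sacrificing APC signal or capture.

Your antigen's tolerance is unknown, so run an undigested half alongside and shorten the treatment if recovery falls. Judge purity by sequencing and anaerobic plating as well as cytometry.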